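Laboratory strains keep machinery unrelated to the job they were chosen for, and its effects are easily blamed on the experiment. E. coli K-12, for example, makes no O-antigen sugar coat and seems a clean host for coupling foreign sugars to proteins. Yet its remaining O-antigen genes can greatly reduce coupling. Failing to show a trait does not make a strain inert.

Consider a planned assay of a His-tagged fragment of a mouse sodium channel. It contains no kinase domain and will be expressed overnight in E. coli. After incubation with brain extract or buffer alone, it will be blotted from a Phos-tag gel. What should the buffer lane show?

The tempting answer, one fast band, assumes that the host only manufactures the chain. Like the sugar-coupling strain, it has enzymes of its own, and the fragment is exposed to them. In this case their action would add signal. The buffer lane may hold a slow band too, and the endpoint would then exaggerate the extract's activity.

Bacterially made substrates can carry phosphate before any assay, probably from the host. The evidence comes from a plant fragment, so this one needs testing. Look for a slow band that is phosphatase-sensitive and absent from ordinary gels. If it appears, there is no known gene to delete. Instead, dephosphorylate the batch, repurify it and measure what remains. Should the shifted fraction then go from 0.10 at time zero to 0.45, report a gain of 35 percentage points.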